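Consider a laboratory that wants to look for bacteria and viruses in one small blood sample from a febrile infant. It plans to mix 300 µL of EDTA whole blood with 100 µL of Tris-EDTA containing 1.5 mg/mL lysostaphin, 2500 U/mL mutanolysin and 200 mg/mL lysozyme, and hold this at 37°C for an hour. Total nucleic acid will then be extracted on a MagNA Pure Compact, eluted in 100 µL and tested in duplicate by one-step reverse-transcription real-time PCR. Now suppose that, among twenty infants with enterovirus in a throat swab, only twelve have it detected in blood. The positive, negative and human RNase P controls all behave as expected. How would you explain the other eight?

We might first wonder whether the warm hour destroyed viral RNA, since blood is rich in ribonucleases and the RNase P control can amplify from human DNA. For that to explain the negatives, the viral genome would have to be exposed during the incubation. Lysostaphin, mutanolysin and lysozyme attack bacterial peptidoglycan, however, and enterovirus keeps its RNA inside a tough protein capsid that readily withstands an hour at body temperature. The RNA is released when the extraction buffer is added, and that buffer also inactivates ribonucleases. We would therefore expect little loss from this step, and the controls argue against failed extraction or substantial inhibition.

We should then consider what the two specimens measure. Enterovirus replicates in the throat and gut and can be shed from the throat for a week or more, whereas its presence in blood is often brief or slight. Some infections remain largely confined to the mucosa. We are also testing very little blood: if a reaction receives 5 µL of eluate, it represents only about 15 µL of the original sample, so reliable detection needs roughly a few hundred copies per millilitre or more.

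Twelve blood positives among twenty infected infants is thus an unsurprising result. The other eight most likely had enterovirus in the throat but no virus in their blood, or too little to detect, at the time they were sampled.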